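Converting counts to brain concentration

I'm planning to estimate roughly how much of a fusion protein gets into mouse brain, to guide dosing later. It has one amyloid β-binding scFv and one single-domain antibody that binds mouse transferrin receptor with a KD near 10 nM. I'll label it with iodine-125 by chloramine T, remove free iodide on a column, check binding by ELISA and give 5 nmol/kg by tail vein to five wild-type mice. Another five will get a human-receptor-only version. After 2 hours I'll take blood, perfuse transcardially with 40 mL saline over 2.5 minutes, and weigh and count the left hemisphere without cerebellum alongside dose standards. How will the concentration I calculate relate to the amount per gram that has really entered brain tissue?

Your counter will register iodine-125 wherever it sits, so consider what would remain if nothing crossed the barrier. Residual blood is one source, but blood occupies only a few percent of brain volume and your perfusion should remove most of it. Iodide released by catabolism is another, but it enters brain poorly. The human-receptor-only version gives you an approximate background for both, provided blood counts are similar.

That control won't reveal protein held by transferrin receptor in capillary walls, which survives perfusion. To inflate your estimate twofold, this pool would have to hold half the counts. Such retention is chiefly a problem with very tight or bivalent binders, which release slowly or cluster the receptor. Yours is monovalent with a KD near 10 nM, which at typical association rates implies release within roughly minutes to tens of minutes. Two hours allows substantial transport and release, and wild-type mice have no vascular amyloid to retain the scFv. I would expect the vessels to hold a minority of the signal.

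Your calculated concentration should therefore be a reasonable estimate of what has entered brain tissue, probably somewhat high but within about twofold, which is adequate for rough dosing. For scale, a 25 g mouse receives 125 pmol, so 1% of the dose per gram would mean 1.25 pmol/g, or about 1.3 nM. That is a tissue average at two hours, including cell-bound protein. Capillary depletion on the other hemisphere would refine it if you later need an exact parenchymal fraction.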